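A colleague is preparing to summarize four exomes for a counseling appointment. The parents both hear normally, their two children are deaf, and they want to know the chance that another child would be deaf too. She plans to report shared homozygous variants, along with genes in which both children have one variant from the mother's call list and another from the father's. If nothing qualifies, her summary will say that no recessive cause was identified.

This plan loses the responsible gene if one parent's allele goes uncalled, leaving a one-in-four recurrence risk unconfirmed. My own suspicion is that adjacent single-base runs contribute to such misses.

She should first list genes where the children share two or more heterozygous variants below 1% frequency, including splice-region changes, and only then assign origin. Where neither parent has a call, she should keep the pair, inspect their reads for the allele, and confirm segregation by Sanger sequencing. I recommend holding the summary until that search is complete.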